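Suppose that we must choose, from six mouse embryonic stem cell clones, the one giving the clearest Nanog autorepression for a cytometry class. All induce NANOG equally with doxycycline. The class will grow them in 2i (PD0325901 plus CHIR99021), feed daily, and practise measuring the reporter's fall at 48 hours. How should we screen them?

Unequal induction would ordinarily be the concern, but these clones are matched.

The assay does run for a long time under an inhibitor, and incomplete blockade misleads whenever the surviving response is attributed to something else. Thus sediment bacteria that escape the inhibitor octyne have their ammonia oxidation assigned to archaea. In 2i, CHIR can revive ERK phosphorylation about eight hours after feeding, so repression can falsely appear ERK-independent. Reports conflict, and anyone making that claim should check by blotting and using PD alone.

Our question, however, assigns repression to no pathway. Any ERK activity present during screening will also be present in class.

Screen in 2i on the class's schedule, with paired induced and uninduced wells in three biological replicates. Calculate 1 − (induced/uninduced) from background-subtracted medians, and choose the clone with the largest consistent value.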